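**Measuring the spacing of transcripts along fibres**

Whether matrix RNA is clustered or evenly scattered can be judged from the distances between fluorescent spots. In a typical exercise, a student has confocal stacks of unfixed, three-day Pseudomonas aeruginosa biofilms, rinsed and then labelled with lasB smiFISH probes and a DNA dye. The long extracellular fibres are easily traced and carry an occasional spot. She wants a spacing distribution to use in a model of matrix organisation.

Before measuring distances, prepare new biofilms and digest them lightly with RNase-free DNase I ahead of hybridisation. Fibre DNA conceals the RNA bound to it, so gaps in untreated specimens largely reflect missed transcripts.

Try 0, 0.02, 0.05 and 0.1 mg/mL for 30 minutes at 37°C in buffer containing magnesium and calcium. Select the weakest treatment giving distinct spots on continuous fibres, typically 0.05–0.1 mg/mL, and apply it to every specimen and control. Spacings describe accessible RNA only. Since validation is limited, check whether clustering persists at a neighbouring dose.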